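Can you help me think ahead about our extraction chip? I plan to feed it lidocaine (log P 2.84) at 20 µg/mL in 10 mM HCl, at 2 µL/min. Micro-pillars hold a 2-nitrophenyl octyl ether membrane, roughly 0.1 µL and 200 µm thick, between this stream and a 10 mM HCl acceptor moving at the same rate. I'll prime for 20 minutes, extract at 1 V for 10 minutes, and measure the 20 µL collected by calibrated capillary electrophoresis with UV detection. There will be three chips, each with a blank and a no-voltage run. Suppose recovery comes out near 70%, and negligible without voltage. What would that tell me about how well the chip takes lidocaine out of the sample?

I'll follow a lidocaine molecule through the chip. It arrives at pH 2, about six units below its pKa, so it is almost always protonated. The log P of 2.84 describes the neutral form, whose contribution here gives an effective log D of roughly −3. During priming, the molecule therefore flows past the membrane with little tendency to enter, consistent with negligible recovery without voltage.

Once the voltage is on, it can be driven into the solvent as a cation. Could it stay there, leaving the sample without ever being counted? Ten minutes supplies 400 ng, of which 280 ng is recovered. Hiding the other 120 ng in 0.1 µL would require 1.2 mg/mL, sixty times the feed concentration. Yet the field pushes the molecule onward, and at the far side it meets fresh acid that keeps it charged and carries it away. With a rough diffusion coefficient of 5 × 10⁻⁷ cm²/s in this viscous solvent, I estimate a crossing time of tens of seconds, or a couple of minutes if little of the voltage falls across the membrane. Some drug will be in transit at the end, but a large trapped pool is unlikely.

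The molecule then travels to the vial, remaining stable and soluble in the acid. Each microlitre of outlet volume delays it by half a minute, so I would allow for that when timing collection. Both transit effects make recovery understate removal somewhat.

I would read the result as efficient, voltage-driven extraction, with about 70% of the incoming lidocaine reaching the acceptor under these conditions. Equal flows mean that no volume correction is needed. Removal from the sample is at least that much and probably only modestly higher, with most of the remainder leaving in the sample waste, where an assay would give the exact figure.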